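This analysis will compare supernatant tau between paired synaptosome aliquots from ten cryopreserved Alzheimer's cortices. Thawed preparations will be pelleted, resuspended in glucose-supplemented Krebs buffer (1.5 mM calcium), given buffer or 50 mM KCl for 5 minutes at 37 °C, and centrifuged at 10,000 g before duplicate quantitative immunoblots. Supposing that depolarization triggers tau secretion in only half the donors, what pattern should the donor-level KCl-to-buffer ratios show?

Let's follow one terminal. It has endured death, freezing and thawing, and if it ruptured, much of its soluble tau leaves with the first discarded supernatant. If it stayed sealed, it reaches the Krebs buffer low on ATP, then starts using glucose and rebuilding its ion gradients as it warms. Could it still be too depolarized to notice KCl? Incomplete recovery could shrink the response, so a short warm preincubation is sensible. But we are supposing that half the donors secrete, and they need only enough competent terminals to rise above background.

Next it meets 50 mM KCl, and we might worry that it bursts and spills tau. Added on top of Krebs, that is roughly 100 extra milliosmoles, which shrinks it modestly, while substitution for sodium avoids even that. Calcium enters, but five minutes is a brief, ordinary stimulus. To fake a response, KCl would have to rupture appreciably more terminals than the identical warming and spinning of the paired aliquot, which is unlikely. Supernatant LDH would check this. Finally, our terminal pellets, leaving secreted tau behind. Shared leakage pulls ratios toward one without creating responders.

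So we expect about five donors with ratios above one and five scattered around one, rather than zero, because buffer supernatants also contain tau. Responders will vary with their secretion relative to background, and weak ones may overlap the nonresponders. If responders doubled their supernatant tau, for example, the overall mean would be about 1.5, so we should plot each donor separately.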